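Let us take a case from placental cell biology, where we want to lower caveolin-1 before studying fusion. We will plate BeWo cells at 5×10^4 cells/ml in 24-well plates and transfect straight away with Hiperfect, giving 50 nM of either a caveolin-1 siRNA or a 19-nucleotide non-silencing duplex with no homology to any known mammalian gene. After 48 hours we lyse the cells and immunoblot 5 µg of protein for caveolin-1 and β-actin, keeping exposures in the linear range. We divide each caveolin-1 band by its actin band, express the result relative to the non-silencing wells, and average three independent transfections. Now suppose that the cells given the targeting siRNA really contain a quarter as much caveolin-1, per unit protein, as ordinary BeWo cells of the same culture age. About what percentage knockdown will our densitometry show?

Consider what a cell goes through here. It is detached, meets lipid and RNA complexes as it settles, and then spends two days attaching and dividing. In the targeting wells, caveolin-1 message falls and existing protein is degraded or diluted. Slow turnover and untransfected cells could limit that fall, but your premise already includes them: a quarter remains when we lyse.

The main question is whether the non-silencing cells still resemble ordinary BeWo cells, because they supply our denominator. They also take up lipid and duplex, which might disturb membrane traffic or trigger an RNA stress response that changes caveolin-1. If their level rose by 20%, we would read 79% knockdown, and if it fell by 20%, we would read 69%. It would have to halve to bring the reading down to 50%. A 19-nucleotide duplex is too short to activate the long double-stranded RNA responses efficiently, and 50 nM with Hiperfect is an ordinary exposure. After 48 hours, the cells have also had time to recover from plating. There is no particular reason to expect a large shift, though an untransfected well would confirm that.

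The other question is whether losing caveolin-1 changes actin per unit protein, perhaps through altered shape or spontaneous fusion. Such changes mostly rearrange actin, whereas the blot measures its total amount, and we have not yet induced fusion. Actin can saturate on a blot, but loading only 5 µg and staying in the linear range addresses that.

We should therefore see a normalised caveolin-1 signal of about 0.25 relative to the non-silencing wells, which is about 75% knockdown. Individual transfections might scatter by roughly five to ten percentage points, with no systematic correction needed.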